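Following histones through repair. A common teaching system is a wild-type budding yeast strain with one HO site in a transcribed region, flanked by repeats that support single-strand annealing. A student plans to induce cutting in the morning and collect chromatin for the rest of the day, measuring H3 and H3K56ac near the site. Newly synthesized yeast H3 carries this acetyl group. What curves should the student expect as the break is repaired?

Total H3 will fall and recover, but H3K56ac per H3 will show no rise. Sirtuin deacetylation prevents the mark from accumulating, so the flat curve is no evidence that assembly failed or that marked histones never came.

Seeing the rise requires a parallel culture containing 25 mM nicotinamide. In that culture the mark increases near the break, but not at an uncut locus, and then disappears with time after repair. Histone exchange and incomplete inhibition are both possible reasons for the decline. Samples must therefore be closely spaced from induction through repair, as an evening endpoint could miss the signal.

In both cultures, assay a site 0.6 kb from the break and a control such as SMC2. Compute (H3K56ac IP/input)/(H3 IP/input) and compare it with that culture's value before cutting. Check that repair and H3 recovery are similar, since shifted repair or an equal rise at the control points to a broader drug effect.

The student should use total H3 to demonstrate reassembly and the paired cultures to demonstrate arrival of the mark.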